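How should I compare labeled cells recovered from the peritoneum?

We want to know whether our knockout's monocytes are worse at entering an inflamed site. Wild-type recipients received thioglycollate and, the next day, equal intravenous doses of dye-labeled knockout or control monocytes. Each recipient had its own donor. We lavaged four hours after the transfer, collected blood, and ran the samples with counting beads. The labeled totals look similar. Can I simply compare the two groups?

Yes. Peritoneal counts become ambiguous when cells have had days to enter and leave, as with total macrophages on day 4. Reduced influx could then be balanced by reduced loss, and you would need a short LPS-induced exit assay plus a transwell before calling migration normal.

You collected four hours after transfer. The cavity began with no labeled cells, and those arriving had very little time to leave, so slower departure cannot realistically make up for poor entry. Go ahead with the standard analysis.

1. Decide on biological grounds how large a difference in entry would matter, before calculating the comparison.
2. Gate live, single, dye-positive monocytes identically in every sample.
3. Use the beads to convert events to absolute cells per cavity. Percentages would also depend on how many host cells were recruited.
4. Treat each donor-recipient pair as one replicate, averaging any repeated tubes.
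5. Take natural logs of the counts and compare groups with Welch's t test. If transfers took place on several days, use a linear model with genotype and day.
6. Exponentiate the knockout-minus-control difference and its 95% confidence limits. This gives relative recovery, where 1 means equal recovery and 0.5 means half as many knockout cells.
7. Check labeled cells in the blood samples, as usual for a transfer, to confirm that both groups had a comparable circulating supply.

With a comparable supply, an interval entirely below 1 supports reduced entry. An interval contained within your margins supports equivalent entry under these conditions. If it spans both 1 and a meaningful reduction, the result is inconclusive, however large the P value.

Describe the outcome as monocyte entry into the inflamed peritoneum over four hours. That is the question you asked, and you need no additional treatment arms to answer it.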